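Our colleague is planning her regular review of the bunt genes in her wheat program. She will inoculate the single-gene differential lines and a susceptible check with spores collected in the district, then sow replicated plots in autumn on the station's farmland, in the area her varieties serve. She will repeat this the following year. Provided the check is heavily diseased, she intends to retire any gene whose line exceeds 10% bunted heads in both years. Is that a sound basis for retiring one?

Yes, it is. A 10% limit can mislead when wheat is given long, constant cold and then raised in a greenhouse, since some bunt genes fail there while holding against the same spores outdoors. Her counts, however, will come from autumn-sown plots exposed to local spores and local weather. A gene that exceeds the limit in both years will have failed twice under the conditions in which it is supposed to protect the crop, and an indoor comparison could not overturn that. She should run the plots as planned and retire the genes that fail.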